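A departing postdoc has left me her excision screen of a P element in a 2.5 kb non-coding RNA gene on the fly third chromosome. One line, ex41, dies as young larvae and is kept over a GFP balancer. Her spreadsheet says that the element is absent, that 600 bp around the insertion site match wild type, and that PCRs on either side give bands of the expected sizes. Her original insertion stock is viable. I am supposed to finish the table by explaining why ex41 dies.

The flanking products were sized but never sequenced. That leaves most of this gene unexamined, because a band that has gained or lost a handful of bases runs just like wild type. Excision lines can carry exactly that sort of indel 1–2 kb from a spotless insertion site. If I write "precise excision, unrelated lethal," I may be throwing away the allele she was screening for.

I'll begin by collecting nonfluorescent embryos, which gives me homozygous DNA without the balancer's copy of the gene. My amplicons must overlap and cover the transcript, the promoter and no less than 2 kb in each direction from the site, so I expect roughly 5 kb. Each one goes for sequencing, including those she already ticked off.

Alongside ex41 I'll sequence her insertion stock, the background strain and any other alleles. Without the parent, I couldn't tell a new lesion from a polymorphism that merely differs from the assembly. Whatever is unique to ex41 becomes a candidate and gets checked in a separate PCR. I mustn't dismiss a tiny change just because there is no reading frame to shift.

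The crosses can run in parallel. I'll put ex41 over a deficiency for the region, independent alleles and mutations in the adjacent genes. Death over the deficiency and the alleles would tie the lethality to this locus. Survival over the deficiency would support a mutation somewhere else. If it maps here and my reads show nothing, I'll move outward in search of a regulatory change.

Finally, I'll attempt rescue with a genomic transgene and quantify this RNA and the neighboring transcripts. A damaged RNA may be present in normal amounts, and rescue would establish the gene without proving which change kills.

Few distant lesions are documented, so I can't assume I'll find one. For now the table will read "element lost, site intact, flanks unsequenced, cause unknown."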